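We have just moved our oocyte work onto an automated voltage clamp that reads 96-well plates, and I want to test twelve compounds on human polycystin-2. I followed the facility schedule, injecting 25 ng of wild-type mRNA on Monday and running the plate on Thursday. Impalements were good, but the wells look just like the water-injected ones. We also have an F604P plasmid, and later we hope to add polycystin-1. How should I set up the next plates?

Keep the wild type, inject 90 ng per oocyte (50 nL at 1.8 µg/µL), and run the plate seven days later. The wait matters most, because even this dose can look silent at days 3–5, whether a robot or a person does the clamping.

Prepare spare oocytes and remove dying ones daily. ND96 with antibiotic at 16–18 °C is a conventional starting point. Perfuse buffered 100 mM NaCl without added calcium, which would reduce the current. Program a −50 mV hold with 400 ms steps from −100 to +100 mV in 20 mV increments, and read the end of each step.

Software can mistake an aging cell's leak for expression. Include same-age water controls, the dominant-negative mutant D643K alone, and wild type plus D643K at 1:1. The mutant should suppress your signal without changing background.

Avoid building the assay on F604P, since polycystin-1 can lower its inward current while raising wild-type current.

This schedule comes from one laboratory that shook its oocytes continuously, so first try 30, 60, 90 and 120 ng at days 5 and 7 in your plates.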